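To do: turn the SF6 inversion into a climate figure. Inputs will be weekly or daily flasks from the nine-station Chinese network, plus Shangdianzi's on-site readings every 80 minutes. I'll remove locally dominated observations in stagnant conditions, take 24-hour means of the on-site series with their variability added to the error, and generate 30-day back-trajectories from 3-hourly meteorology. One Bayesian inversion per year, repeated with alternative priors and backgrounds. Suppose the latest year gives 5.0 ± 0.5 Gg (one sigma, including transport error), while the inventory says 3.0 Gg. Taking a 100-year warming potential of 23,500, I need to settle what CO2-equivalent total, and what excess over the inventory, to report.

The direct conversion is 5.0 Gg × 23,500 = 117.5 Mt CO2-equivalent, against 70.5 Mt for the inventory.

Could daily averaging distort that? It blurs short plumes and day–night structure, but preserves the mean enhancement, which is what chiefly constrains an annual national total. Stagnant periods are already removed, within-day variability enters the error, and only one station's series is averaged. The window might shift local detail, but is very unlikely to explain a 2.0 Gg gap, four times the stated uncertainty.

The conversion holds. Report 118 ± 12 Mt CO2-equivalent for the year, exceeding the inventory by 47 ± 12 Mt, or about 67% (one sigma, treating the inventory as fixed).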